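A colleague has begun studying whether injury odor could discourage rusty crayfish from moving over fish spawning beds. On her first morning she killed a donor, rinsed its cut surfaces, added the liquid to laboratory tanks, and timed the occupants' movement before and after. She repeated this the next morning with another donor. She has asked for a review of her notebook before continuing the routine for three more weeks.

These movement times arise from chemicals washed out of one individual's wounds, so each morning's data carry that donor's peculiarities. Continuing would entangle donor with date and cost an animal per session.

In northern crayfish, rinse survives about a month of freezing and tolerates substantial dilution. She should try the same approach by collecting 100 mL from each of three donors, including males and females, then filtering, mixing and immediately freezing day-sized portions at −20°C. Each portion is thawed, diluted tenfold and used within about 3.5 hours, at 20 mL per 10 L of tank water.

However, hers is a different species, and reports on frozen cue conflict. Before depending on it, she must compare fresh rinse, frozen rinse and water, matching the two rinses in dilution and using food odor to keep animals moving. If both rinses reduce movement similarly relative to water, she can switch, keeping water controls to reveal fading. If only fresh rinse works, storage is suspect. If neither works, she should examine the dose and assay before blaming the freezer.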